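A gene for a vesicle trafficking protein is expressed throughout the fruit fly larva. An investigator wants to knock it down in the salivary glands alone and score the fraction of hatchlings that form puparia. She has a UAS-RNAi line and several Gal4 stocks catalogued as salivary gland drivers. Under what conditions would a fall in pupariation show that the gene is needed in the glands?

A UAS transgene acts wherever Gal4 is present, so pupariation reflects its effects in the glands and in every other expressing tissue. Assigning a defect to the glands requires excluding that second contribution.

Glandless larvae can pupariate on soft food. It follows that a truly restricted driver crossed to UAS-hid should yield living, glandless animals. AB1, C147, T155 and 34B yield no surviving larvae, which suggests expression somewhere vital.

Why, then, do such lines label glands? The GawB vector may contain a cryptic gland enhancer, to which neighbouring genomic enhancers add other tissues. Consistent with this, GawB-derived hsp70-Gal4 is constitutively active in glands without heat shock, and permits pupariation with hid. This reasoning gives the procedure.

1. Choose that driver and rear at 25°C, always below 30°C to avoid body-wide induction.
2. Check for gland-only nuclear GFP in all three instars.
3. Cross to hid plus GFP, feed fresh, moist yeast paste, and require both missing glands and pupariation.
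4. Perform the RNAi cross under identical conditions.

Passing this test does not exclude expression in dispensable tissues.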